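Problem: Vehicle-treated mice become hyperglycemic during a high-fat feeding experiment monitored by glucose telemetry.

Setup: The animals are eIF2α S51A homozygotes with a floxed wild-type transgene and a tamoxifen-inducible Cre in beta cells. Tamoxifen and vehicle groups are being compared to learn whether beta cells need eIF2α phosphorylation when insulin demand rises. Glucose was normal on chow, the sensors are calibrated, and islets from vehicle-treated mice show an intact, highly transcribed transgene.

The customary response is to blame the diet and keep the vehicle group as the normal baseline. However, those mice may be partly deficient themselves. Severalfold extra mRNA can add little protein, leaving mostly S51A eIF2α, and a rescue that suffices at rest can collapse under ER stress. The deletion then appears less harmful than it is.

To correct this, add heterozygous littermates carrying the transgene, and make the undeleted heterozygotes your baseline. Report undeleted homozygotes separately.

Next, blot islets for total eIF2α. With R as the fold increase over transgene-free islets, (R − 1)/R approximates the wild-type portion if mutant protein is unaltered. Compare it with the heterozygote's nominal 50%, and test stress-induced phosphorylation and CHOP directly.

Follow a pilot of both genotypes, deleted and undeleted, to the end of the diet period with humane endpoints. Sample before any group deteriorates. Reinstate the original controls only if signaling, islet injury, and survival equal the baseline's.

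The supporting evidence concerns acute liver stress in one line, so confirm this diagnosis locally.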